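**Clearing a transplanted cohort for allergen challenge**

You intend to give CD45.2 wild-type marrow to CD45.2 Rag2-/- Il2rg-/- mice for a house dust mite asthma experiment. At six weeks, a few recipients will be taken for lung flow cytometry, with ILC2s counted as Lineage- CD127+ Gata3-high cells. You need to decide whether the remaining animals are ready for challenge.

**What can mislead you:** A failed graft may still give events in this gate. In at least one colony of this strain, untransplanted lungs contain a few such cells, negative for ST2 and CD25. Findings vary between laboratories, so measure your own baseline.

**What to do:**

1. Reserve about three hosts that receive the same conditioning but no marrow. This control matters most.
2. Stain their lungs beside recipients and a wild-type lung for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Include fluorescence-minus-one controls and acquire equal event numbers.
3. If wild type fills the gate and the reserved hosts leave it empty, use your original count.
4. If host cells appear without ST2 and CD25, require both markers on Gata3-high RORγt- cells. This is a practical definition of mature donor ILC2s at six weeks, although its error rate is unknown.
5. If host cells carry those markers, or recipients barely exceed background, genotype sorted cells.

**Decision:** Begin the challenge once recipients clearly exceed the host baseline, and challenge an untransplanted group too, so that inflamed lungs have their own baseline.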